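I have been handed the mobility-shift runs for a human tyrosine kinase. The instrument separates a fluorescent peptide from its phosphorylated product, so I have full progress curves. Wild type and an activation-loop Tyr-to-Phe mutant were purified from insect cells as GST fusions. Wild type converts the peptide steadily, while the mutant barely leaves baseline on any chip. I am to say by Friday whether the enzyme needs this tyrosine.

Every curve describes a GST fusion, and more chips would only repeat that. A tag can suit wild type yet cripple a marginal mutant. I don't know how often this happens, so I should check. I'll make wild type, mutant and a kinase-dead control with GST and MBP in parallel, remove the tags from portions, and measure initial rates at equal molarity. Within each format, I'll subtract the dead rate from both others and divide mutant by wild type. Only ratios consistently near zero justify "required in vitro." Friday's answer will be provisional and will name GST.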